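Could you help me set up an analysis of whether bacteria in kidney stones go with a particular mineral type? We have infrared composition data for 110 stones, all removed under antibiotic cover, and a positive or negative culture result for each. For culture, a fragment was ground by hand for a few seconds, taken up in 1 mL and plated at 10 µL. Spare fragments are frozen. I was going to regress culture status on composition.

Run now, that regression would treat some colonized stones as sterile, and could mistake ease of crushing for a mineral association. One colony on your plates equals 100 CFU/mL, so lightly colonized stones read negative when organisms stay trapped in grit. Brief grinding may miss about one positive in four, although the evidence is thin.

Redo the labels first. Bead beat equal masses from all the stones in 1 mL, once for 15 seconds at around 8,000 rpm, which seems to free more cells than it destroys. Plate as before, count sparse growth that blanks do not explain, and fit the model to those results.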